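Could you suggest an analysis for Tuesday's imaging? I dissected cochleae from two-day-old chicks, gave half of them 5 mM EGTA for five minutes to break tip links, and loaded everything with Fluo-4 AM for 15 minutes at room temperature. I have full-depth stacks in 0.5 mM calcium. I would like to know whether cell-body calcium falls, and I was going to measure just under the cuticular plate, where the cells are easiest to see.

Measure the lower half of each soma instead. The brightness under the cuticular plate appears to come from dye trapped in organelles, and it persists without tip links. Your short, cool loading reduces this trapping but does not remove it, so an apical box could show no change.

Reslice the stacks lengthwise and box each cell from its midpoint to just inside its base. If bright specks reach that far, start lower in both groups. Divide mean box intensity by the matched control mean. Expect EGTA to leave roughly half the fluorescence.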